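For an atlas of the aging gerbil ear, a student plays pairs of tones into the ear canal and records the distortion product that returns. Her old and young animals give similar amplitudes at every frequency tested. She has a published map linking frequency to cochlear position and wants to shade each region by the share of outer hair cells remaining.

Begin with what reaches the microphone. Outer hair cells generate distortion where the responses to the two tones overlap. Their contributions add, with differing phases, and travel out through the middle ear.

Amplitude therefore depends on how many cells contribute, how strongly each responds and where they lie. Loud tones can also recruit cells basal to the mapped place. One amplitude cannot determine all these unknowns, so equal amplitudes need not imply equal local numbers.

The gap can be large. Old mice can sound almost young with half or more of the local cells missing, especially toward the apex. The mechanism is unsettled, and that magnitude may not apply to gerbils.

It follows that number must be observed directly. Label whole mounts with phalloidin and anti-myosin VI, and count outer hair cells per 100 micrometers. Because loss varies with position, sample every region to be shaded. Because starting density also varies, use young gerbils of the same stock at matching distances from the apex:

Percent survival = 100 × old density / mean young density.

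Shade the atlas with these values, and plot emissions separately.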